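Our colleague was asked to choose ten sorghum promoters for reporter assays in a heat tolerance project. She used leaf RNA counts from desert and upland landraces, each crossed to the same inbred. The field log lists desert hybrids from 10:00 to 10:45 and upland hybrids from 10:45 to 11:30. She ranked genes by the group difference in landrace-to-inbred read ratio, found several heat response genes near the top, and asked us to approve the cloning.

Cloning should wait, because the ranking confounds origin with sampling time. Two alleles can react unequally as leaves warm, so their ratio can change without any divergence between populations. Heat response genes could top the list for exactly that reason. In the field, genes drifting over ninety minutes can outnumber those differing by origin, although these data cannot tell us the share here.

She can look for trends within each group, but finding none would not rescue the shortlist. Nor would a time covariate, since the groups never overlap.

She should resample, alternating desert and upland plants and logging order, time, team and position. If the groups occupy separate ground, she should replant them as neighbouring pairs in randomised blocks. For each gene, she should then fit log2(landrace/inbred) to origin, block, team and a cubic of order within team, using precision weights.

We would like to see gene totals for both order and origin, and the ranking with and without adjustment. Promoters should come from the adjusted list, and their value for heat tolerance will still need testing.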